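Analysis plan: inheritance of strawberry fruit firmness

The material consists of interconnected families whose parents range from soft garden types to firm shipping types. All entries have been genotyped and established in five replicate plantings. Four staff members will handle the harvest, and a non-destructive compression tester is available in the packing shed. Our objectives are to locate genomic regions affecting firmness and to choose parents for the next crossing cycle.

The primary traits will be skin firmness and flesh firmness, scored separately by hand. Compression readings are objective and continuous, but they can capture much less genetic signal. One possible, untested reason is that they merge size and turgor with two tissues that some loci affect in opposite directions.

1. All assessors will train together on two nine-point scales. Skin will be rated by thumb rub, from very fragile to very strong, and flesh by gentle squeeze, from very soft to very firm.

2. We will assess three ripe primary or secondary berries per plot on the day they are picked. Compression, the secondary trait, will be measured before handling softens them. Each berry's record will include both scores, the assessor and the date.

3. Each trait will be fitted as score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Likelihood ratio tests will evaluate these random terms and block, since date can absorb block effects. Adjusted genotype means, weighted by replication, will enter mapping and prediction.

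4. Refitting with genotype random will give H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the number of replicates.

5. For all three traits, we will train genomic models on 80% of genotypes and correlate predictions with the means of the remaining 20%, over 100 random splits.

6. Hand scoring will end only if compression performs at least as well in both heritability and prediction. Correlation between the methods will not justify ending it.

7. If many loci contribute, parents will be chosen by genomic prediction in preference to single markers.

Support for this approach across sites, seasons and instruments is lacking, and hand scores may separate uniformly firm lines poorly. We will therefore repeat the comparison as selection narrows the population.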